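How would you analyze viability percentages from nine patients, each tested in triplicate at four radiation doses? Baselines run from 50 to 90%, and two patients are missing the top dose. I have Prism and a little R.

I'd average the triplicates and fit a mixed-effects model with dose as a categorical fixed effect and patient as a random effect. Your n is nine, since the wells are technical replicates. This allows for different baselines and keeps the two incomplete patients, whom repeated-measures ANOVA would drop.

In Prism, make a Column table with one row per patient and one column per dose, leaving the missing values blank. Choose one-way ANOVA with matched rows, the mixed-effects option and the Geisser-Greenhouse correction. Assuming one dose is 0 Gy, use Dunnett's test to compare the others with it, and report differences with 95% confidence intervals.

In R, load lmerTest and emmeans, arrange one row per patient and dose, and make dose a factor with the control first. Run `fit <- lmer(viability ~ dose + (1|patient), data = d)`, followed by `emmeans(fit, trt.vs.ctrl ~ dose, infer = TRUE)`. Check the residuals with `plot(fit)`.

Raw percentages are usually adequate and give effects in percentage points. If values crowd toward 0 or 100, use the logit of the proportion. If you care about the fraction of initially viable cells lost, analyze log viability, which treats falls from 90 to 45 and from 50 to 25 as equal. Choose the scale before looking at p-values. Percent of control is useful for a figure, but don't include a control column fixed at 100 in the ANOVA, because it has no variance.

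Consider why the top doses are missing. Running out of cells is generally harmless, whereas omitting samples because too few survived would underestimate killing. Either way, don't fill in the values, and check that the seven complete patients give a similar answer.

For the main figure, draw one line per patient with the model means overlaid, since the raw top-dose mean represents different patients. I'd skip individual LD50 fits, as four doses rarely constrain them well.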